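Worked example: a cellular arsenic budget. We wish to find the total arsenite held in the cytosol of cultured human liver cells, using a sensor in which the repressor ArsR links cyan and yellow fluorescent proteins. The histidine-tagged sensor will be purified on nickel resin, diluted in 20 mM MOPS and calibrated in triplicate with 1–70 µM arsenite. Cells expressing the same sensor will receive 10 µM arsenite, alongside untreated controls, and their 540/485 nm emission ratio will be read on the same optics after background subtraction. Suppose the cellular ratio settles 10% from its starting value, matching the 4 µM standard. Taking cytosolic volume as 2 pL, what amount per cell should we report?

We cannot report a total from this measurement. It supports only an estimate of roughly 8 attomoles of free arsenite per cell, assuming that the buffer calibration holds in cytosol.

The arithmetic is 4 × 10⁻⁶ mol/L multiplied by 2 × 10⁻¹² L, giving 8 × 10⁻¹⁸ mol, or about five million molecules. However, the sensor responds to the arsenite available to bind it. In MOPS with dilute sensor, nearly all the added arsenite is available. In a liver cell, arsenite also binds glutathione and protein thiols, especially closely spaced cysteines, and the ratio does not count that bound pool.

For the free amount to approximate the total, this binding would have to be minor. Yet cytosolic thiols are present at millimolar concentrations, roughly a thousand times the measured arsenite concentration, and trivalent arsenic binds them readily. The medium also acts as a large reservoir, replenishing free arsenite as it becomes bound. The total could therefore be many times 8 attomoles, by a factor these data cannot supply. Untreated controls and matched optics do not recover the missing pool.

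To complete the budget, we should rapidly wash a counted number of cells, isolate the cytosolic fraction and measure its arsenic by ICP-MS. Because liver cells can methylate arsenic, a figure specifically for arsenite requires releasing the bound forms under conditions that preserve speciation, followed by HPLC-ICP-MS.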